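A target can seem resistant simply because a barrier keeps the reagent away. When a transporter's cysteine faces the inside of a cell, even abundant modifying reagent may block binding only partly, because too little crosses the membrane. With enough detergent to open that membrane, inhibition becomes complete.

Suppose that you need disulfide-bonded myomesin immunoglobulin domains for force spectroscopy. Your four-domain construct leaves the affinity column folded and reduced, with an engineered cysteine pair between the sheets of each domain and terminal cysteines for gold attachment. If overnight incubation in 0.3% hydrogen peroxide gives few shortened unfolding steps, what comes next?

These thiols are also walled off from the solution, so a weak response may reflect weak supply. The fold probably restricts peroxide as the membrane restricts the modifier, making usable pairs look defective. Because the fold must be preserved, use a catalyst in place of detergent. In titin, copper oxidizes most buried pairs overnight where days of peroxide alone do little. Test whether myomesin follows suit.

1. Remove reductants and chelators.
2. Incubate overnight with 1 mM CuCl₂ and 0.3% peroxide, keeping one aliquot at 4 °C and another at room temperature.
3. Add 20 mM TCEP for 30–60 minutes on ice. Attachment thiols should recover while buried bonds persist.
4. Run size exclusion, and check intact mass and aggregation.
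5. Compare the fraction of shortened steps with untreated and peroxide-only protein.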